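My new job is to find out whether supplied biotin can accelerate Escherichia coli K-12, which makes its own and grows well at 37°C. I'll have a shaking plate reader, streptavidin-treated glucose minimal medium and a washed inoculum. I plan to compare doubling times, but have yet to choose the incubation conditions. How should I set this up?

Stray biotin would be the first worry, but the streptavidin is there to remove it. What remains open is how hard the cells must work, since a supply limit stays invisible while demand is below it. Human cells short of one export protein move light cargo loads almost normally, probably because a related protein copes, but slow down under heavy loads.

Defaulting to 37°C could be my light load, making biotin look less useful than it is. In Staphylococcus aureus, a benefit can be missing at 37°C and substantial at 30°C. Even that is inconsistent across labs, so for E. coli it's only a suspicion to test. I'll pilot zero and 4 nM biotin at 25, 30, 37 and 42°C, let the slowest cultures complete exponential growth, and compare doubling times within each temperature.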